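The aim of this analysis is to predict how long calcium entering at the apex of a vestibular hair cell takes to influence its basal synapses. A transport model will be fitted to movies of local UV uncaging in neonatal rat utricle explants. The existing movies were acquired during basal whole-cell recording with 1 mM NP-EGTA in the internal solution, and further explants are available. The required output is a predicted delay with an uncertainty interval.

Fit the model to new recordings from unpatched cells loaded with AM esters. The existing movies offer known concentrations, but an attached pipette can reduce the speed of approaching signals to roughly a third, probably by replenishing chelator. The model would inherit that slowing and could predict a delay several times too long.

Explants will receive NP-EGTA AM and Fluo-4 AM, each at 20 µM, in DMEM containing 250 µM sulfinpyrazone. Loading will last 40 minutes at 37°C, followed by three washes in L-15 and immediate confocal imaging at room temperature. Apical flashes will be about 5 µm across, extended from 5 ms only as needed for a basal response.

We will extract half-rise times from baseline-normalized traces and fit their dependence on distance. Cells with delayed secondary peaks will be analyzed separately for possible store release. The interval will include variation between batches and a range of assumed buffer loads, since esters add an unknown amount.

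Because the size of the patching effect is poorly established, we will fit the older movies separately as a check and exclude them from the prediction.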